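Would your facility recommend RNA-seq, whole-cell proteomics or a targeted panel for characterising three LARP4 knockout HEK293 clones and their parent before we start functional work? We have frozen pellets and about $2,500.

I would choose RNA-seq, provided the pellets were frozen promptly and kept at -80°C. It gives the broadest check for the money, showing the edited transcript, paralogue expression and whether any clone is an outlier. LARP4 affects poly(A) tail length and mRNA stability, so abundance is relevant, although changes may be modest and standard RNA-seq measures neither tails nor translation.

1. Confirm the knockouts first. Allow about $400 for sequencing across the edit and a western blot, ideally with an antibody recognising a region downstream of the cut. HEK293 cells often carry more than two alleles, so account for all of them.

2. Submit three independently grown pellets per line, making twelve samples. If you have only one each, grow more at matched density, because splitting a pellet gives only technical replicates.

3. Request stranded libraries with 25 to 30 million read pairs each, from DNase-treated RNA with a RIN of at least 8. I favour rRNA depletion because tail differences could bias poly(A) selection. At roughly $150 to $250 per sample the budget is tight, so get quotes. Cheaper poly(A) libraries are acceptable for general characterisation, or you could drop to duplicates of each clone.

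4. Process everything in one batch and prioritise changes shared by all three clones, treating the clone as the unit of replication. Check LARP4B and LARP1 in both parent and clones, and inspect LARP4 reads for exon skipping. A paralogue's protein level can rise or fall after a knockout. That may not happen here, but blot both before drawing conclusions about compensation.

Whole-cell proteomics is the better choice if your functional work concerns protein output, including LARP4's reported role in expressing nuclear-encoded mitochondrial proteins, or if the RNA is degraded. Twelve label-free DIA runs may fit your budget at academic rates. A targeted panel makes sense only if you already know the pathway, or for confirming hits.

Before building a project on any hit, test whether near-endogenous LARP4 re-expression reverses it, since clones can differ from a parental population simply through having been cloned.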